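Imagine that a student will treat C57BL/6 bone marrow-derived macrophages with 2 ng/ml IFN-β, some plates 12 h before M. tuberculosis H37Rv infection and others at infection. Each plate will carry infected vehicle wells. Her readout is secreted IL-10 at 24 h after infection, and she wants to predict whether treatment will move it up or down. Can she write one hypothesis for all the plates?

Each vehicle well gives V, the concentration produced by infection and handling. Its treated partner gives T, which also reflects IFN-β. Thus T/V isolates the treatment's effect, and one directional hypothesis suffices whenever that ratio stays on the same side of one across schedules.

For IL-12p40 and TNF-α it does not, falling below one with simultaneous addition and exceeding one after an 8 or 12 h lead. She is measuring IL-10, however, which rises under both schedules. She should predict T/V above one throughout and calculate it against each plate's controls as usual.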